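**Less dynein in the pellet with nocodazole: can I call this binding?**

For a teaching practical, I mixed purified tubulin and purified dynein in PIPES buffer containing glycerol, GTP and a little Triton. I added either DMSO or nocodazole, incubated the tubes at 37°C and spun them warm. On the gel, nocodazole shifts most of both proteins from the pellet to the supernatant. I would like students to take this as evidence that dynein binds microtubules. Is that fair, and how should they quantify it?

**Best answer:** That is fair. The time to distrust a dynein band is after detergent extraction of drug-treated adherent cells. There, nocodazole can send dynein to the nuclear envelope, which survives extraction, and the gain can outweigh whatever was lost from microtubules. Your tubes contain only purified proteins. With no nuclei or other cellular structures to receive the motor, it should follow the polymer, as it does on your gel.

Have the students resuspend each pellet to the original reaction volume and run equal volumes of pellet and supernatant. They should measure the dynein heavy chain in both lanes and divide the pellet signal by the sum. The DMSO fraction minus the nocodazole fraction estimates the share that pellets through microtubule binding. Doing the same for tubulin shows how well the drug blocked assembly.

Include the customary tube of dynein without tubulin to reveal any protein that sediments by itself. Provided that pellet is faint, they can conclude that dynein binds microtubules, with no further correction.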